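How can adding candidates to a search make it find less? Protein researchers identify peptides by matching mass spectra against a list. When that list includes doubtful predictions, near-correct entries win spectra that belong to true ones, and correct identifications fall. Each spectrum gets one assignment, so a convincing impostor displaces its rightful owner.

More generally, anything in limited supply can be captured by rivals, and their strength matters as well as their number.

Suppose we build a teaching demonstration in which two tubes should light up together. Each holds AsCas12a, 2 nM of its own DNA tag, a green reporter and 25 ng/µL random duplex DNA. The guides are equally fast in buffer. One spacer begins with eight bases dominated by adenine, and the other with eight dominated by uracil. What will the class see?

Here too, near-matches compete for something scarce. The enzyme corresponds to the spectrum, and the wrong entries to decoys, sites with a PAM and a matching seed. Decoys only delay the enzyme, but unlike list entries they cannot be filtered out, so we must change the guide.

Expect the uracil tube to lag, falsely suggesting that it holds less tag. Although expected decoy counts are equal, pyrimidine-rich seeds, particularly uracil-rich ones, tend to be slowed most, and purine-rich, low-GC seeds least. Longer pauses at decoys are one unproven explanation.

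1. Score the first eight spacer bases beside the PAM.
2. Replace the uracil-rich guide with one having at least five purines there, mainly adenines.
3. Run triplicates with the random DNA, subtracting no-target controls.
4. Pair guides whose times to half-plateau agree in that mixture.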